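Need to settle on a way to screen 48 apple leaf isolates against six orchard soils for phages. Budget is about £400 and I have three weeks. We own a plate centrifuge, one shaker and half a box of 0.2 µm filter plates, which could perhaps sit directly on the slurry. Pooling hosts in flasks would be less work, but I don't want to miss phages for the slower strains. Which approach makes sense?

I'd enrich each isolate separately in deep-well plates. All 288 combinations fit in three plates, and slow strains face no competition.

Shake 25 g of each soil in 50 mL of SM buffer for two hours, settle, spin and pass through 0.45 µm syringe filters. Mix 400 µL of extract with 400 µL of double-strength broth and 40 µL of culture, with calcium and magnesium at 2 mM each. Shake under breathable seals at 25 °C overnight, or for two to three days for slow strains.

Pellet the cells, spin the supernatants through three filter plates, and spot 5 µL onto the matching host's lawn. Six soils and a buffer control fit on one dish, so you need only 48. Dilute any positives to confirm single plaques, since bacteriocins also clear lawns.

Standing filter plates on slurry also works and saves filtering the soil, if you can spare six more. Remove their underdrains, add dilute hosts and shake gently for three days. Seal these with adhesive PCR film, not a lid or breathable seal, since membrane-bottom wells can otherwise lose liquid and yield less phage.

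Allow a week for screening and two for purification and repeats, starting the slow cultures first. Consumables should fit within £400.

If handling becomes too much, pool the soils in pairs, or pool three or four fast growers while keeping slow ones separate. For hosts that stay negative, try fallen leaves from under the same trees.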